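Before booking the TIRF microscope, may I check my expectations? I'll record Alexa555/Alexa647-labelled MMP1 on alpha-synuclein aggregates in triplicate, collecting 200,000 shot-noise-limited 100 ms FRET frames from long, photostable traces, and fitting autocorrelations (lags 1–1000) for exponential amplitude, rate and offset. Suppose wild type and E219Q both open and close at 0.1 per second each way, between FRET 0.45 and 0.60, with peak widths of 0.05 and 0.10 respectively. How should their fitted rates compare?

Let's draw two states with an arrow of 0.1 per second each way. The autocorrelation decays at the sum of those rates, 0.2 per second, giving a correlation time of 5 seconds, or 50 frames. Our lags span 0.1 to 100 seconds, and 200,000 frames contain roughly 2,000 transitions, so the decay is well sampled.

Could the broader E219Q peaks alter the fit? The states lie 0.075 either side of the mean, giving a switching variance of about 0.0056. Taking the widths as standard deviations, we add noise variances of 0.0025 and 0.010. Shot noise is independent between frames, so it contributes only at lag zero, which we exclude. If we normalise by total variance, it lowers the whole curve without changing its decay. The overlapping peaks do no harm because we never assign frames to states.

Next we ask what the labels and substrate might add. Alexa647 can blink, dyes can stick to aggregates, and active MMP1 could cleave the material it sits on. To shift our rate, these would have to produce FRET fluctuations lasting seconds, with a sizeable fraction of the switching variance. Long, photostable, shot-noise-limited traces with the stated two levels leave little room for that.

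Finally, subtracting each trace's mean pulls its autocorrelation down slightly. For traces lasting a few hundred seconds, the shift is roughly a few percent of the amplitude, is similar for both proteins, and is mostly absorbed by our offset.

We should therefore get the same fitted rate for both, about 0.2 per second, with offsets near zero and somewhat more scatter for E219Q. Variance-normalised amplitudes should be about 0.69 for wild type and 0.36 for E219Q, while unnormalised amplitudes should both be about 0.0056.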